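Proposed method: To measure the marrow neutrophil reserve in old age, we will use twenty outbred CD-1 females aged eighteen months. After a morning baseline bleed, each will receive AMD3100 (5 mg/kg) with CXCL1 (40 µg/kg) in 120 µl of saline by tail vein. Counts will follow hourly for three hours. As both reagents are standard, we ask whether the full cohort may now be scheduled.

Review: The method merges two established treatments into one administration. Their standing as routine reagents comes from separate use, which cannot expose a harm that appears only when they coincide.

Should that happen with this injection, the authors would lose a cohort eighteen months in the making, and might put the deaths down to frailty. Simultaneous dosing at exactly these levels can be rapidly lethal in wild-type mice, by an unidentified mechanism. The evidence is slight, is mixed across laboratories, and comes chiefly from irradiated C57BL/6 chimeras, so the risk to aged CD-1 females is suspected and needs checking.

I request an amendment before scheduling. AMD3100 should be given alone, followed after 20 minutes by intravenous CXCL1. This has been tolerated in the chimeras and yields an approximately additive 10- to 14-fold rise, although old mice may respond differently. A few aged animals should go through it first, with predefined humane endpoints and unbroken observation after CXCL1. If they show distress, stop and revise the dose, route or interval. Book the remainder only if they stay well.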